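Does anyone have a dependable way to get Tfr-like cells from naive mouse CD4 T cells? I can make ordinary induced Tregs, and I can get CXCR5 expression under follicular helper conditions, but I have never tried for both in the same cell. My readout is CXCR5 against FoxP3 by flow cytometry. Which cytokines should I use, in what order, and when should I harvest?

Give TGF-β at the moment of activation, block IFN-γ and IL-4, and add nothing else. That single condition brings up both markers, with endogenous IL-2 providing the right support.

Combining your two recipes works against you. The IL-2 in a Treg mix shuts down CXCR5, while the IL-6, IL-21 and anti-IL-2 in a helper mix cost you FoxP3, even if you apply them second. You may see IL-6 and IL-21 used successfully on Tregs sorted from immunised mice, but those hold their FoxP3 better.

Coat a flat-bottom 96-well plate with anti-CD3 and anti-CD28 at 2 µg/mL apiece, and plate 4×10⁴ cells per 200 µL of complete RPMI. Titrate from 5 ng/mL TGF-β and 10 µg/mL of each blocker. Harvest that same plate on day 3.5, when around 40% or more should be double-positive. Don't judge it earlier, because CXCR5 lags behind FoxP3.

This is one lab's yield, so check yours, setting gates with wells that lack TGF-β, contain extra IL-2, or contain IL-6 plus IL-21.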